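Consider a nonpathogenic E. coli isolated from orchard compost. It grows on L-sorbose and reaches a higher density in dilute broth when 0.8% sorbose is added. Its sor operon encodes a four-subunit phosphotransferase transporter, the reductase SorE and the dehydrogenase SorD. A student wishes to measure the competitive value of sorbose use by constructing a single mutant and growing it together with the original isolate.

Place the deletion at the first pathway-specific enzyme after uptake for which the genome has no likely substitute. Here that means removing sorE, the sorbose-1-phosphate reductase gene, in frame. The transporter is tempting because its loss should prevent both uptake and harmful intermediates. However, phosphotransferase systems share substrates, and cells without the membrane subunits SorA and SorM may still grow on sorbose. Such a mutant can conceal most or all of the advantage being measured. SorD is also a doubtful choice, having a counterpart in sorbitol metabolism.

Next, establish that the block holds. Inoculate washed cells into medium whose only carbon source is sorbose, and include the parent and a control without carbon. Follow them for three days, because slow growth may be invisible for two.

An enzyme deletion can introduce the opposite error. Sugar still enters and may accumulate as an inhibitory phosphate, flattering the parent. To detect this, grow each strain separately in broth and calculate:

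R = area under the growth curve with sorbose / area without sorbose

Interpret the mutant's value against the spread among replicates. A value near one suggests a clean block. A higher value, particularly with acidified medium, points to residual use, and a lower value shows inhibition. In the last case, test a concentration series for a level that benefits the parent and leaves the mutant unharmed. Also confirm that the mutant grows normally on glucose and that supplying sorE restores growth on sorbose.

Finally, mix the strains with and without sorbose, providing another carbon source where necessary. The competitive index is the final mutant-to-parent ratio divided by the starting ratio, and it should be close to one without the sugar. Where inhibition cannot be removed, describe the result as the joint effect of lost nutrition and sugar sensitivity.

These recommendations rest on limited evidence. Alternative uptake and phosphate toxicity are inferred, and removing all four transporter subunits is untested. A transporter mutant remains suitable for studying uptake itself, or when the growth tests above exclude a bypass.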